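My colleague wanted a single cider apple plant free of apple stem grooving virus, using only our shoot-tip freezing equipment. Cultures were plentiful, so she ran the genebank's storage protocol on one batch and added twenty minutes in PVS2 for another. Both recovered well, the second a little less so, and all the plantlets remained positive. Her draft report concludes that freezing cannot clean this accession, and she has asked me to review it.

The conclusion is premature, because both batches recovered too well to test it. A storage protocol is tuned to keep cells alive, probably including infected ones beside the meristem. Moderate overexposure can reduce recovery while leaving every survivor infected.

I recommend extending PVS2 treatment until shoot regrowth after freezing drops to roughly 3–5%. She should approach that point in 15-minute increments at a fixed temperature and score true shoots, since many surviving tips never form one. Reaching low regrowth through underexposure is no substitute, and neither is a long treatment without liquid nitrogen. Solution stress and freezing may together kill the last infected cells, though that explanation is unproven.

She will probably need several hundred tips. For a 95% chance of success, the number is ln(0.05)/ln(1−y), where y is the proportion regrowing multiplied by the proportion of those that are clean.

The approach rests on limited potato work, so apple needs its own timing and verification. Each plant should have RT-qPCR after three months, repeated for negatives after another three in the greenhouse.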